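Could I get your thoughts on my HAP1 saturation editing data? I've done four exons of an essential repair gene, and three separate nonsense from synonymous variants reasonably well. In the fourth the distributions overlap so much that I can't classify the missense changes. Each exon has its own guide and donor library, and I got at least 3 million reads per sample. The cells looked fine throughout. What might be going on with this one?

My best bet is poor editing with the fourth guide, leaving too few independently edited cells per variant. Three million reads won't help if most come from unedited alleles or indels.

The quickest check is to compare the fraction of correctly edited reads across exons at the early time point, then plot nonsense and synonymous scores by position and replicate.

1. If editing is low and both classes are broad, with poor replicate agreement, it's sampling noise. Scatter that grows with distance from the cut also fits. Test two or three new guides, match the donor's blocking changes to the best, and scale up to several hundred edited cells per variant. If only particular variants are scarce, check the donor pool for skew.

2. If editing is good but stops deplete weakly throughout, that batch may have become diploid, letting a second allele mask the variant. The cells would look healthy. Check DNA content, and repeat with freshly sorted haploids, ideally LIG4 knockout cells if your gene tolerates that background.

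3. If stops are reproducibly neutral in haploid cells, they may really be tolerated. Check whether the exon is in frame and skippable, missing from the main isoform, or near either end of the coding sequence. RT-PCR across it will reveal skipping. Frameshift indels in your existing reads help too: if they deplete while stops don't, suspect the library or variant calling.

4. If synonymous variants drop too, your fixed PAM edit may impair splicing or fail to block recutting. Test that edit alone and move it if necessary.

Before repeating, rescore using only reads that carry the PAM edit and one programmed change, dropping low starting counts and synonymous variants near splice sites. That may rescue the region nearest the cut. If separation is real but weak, add a harvest about a week later. Should stops stay neutral, leave these missense variants unclassified and test them by cDNA complementation.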